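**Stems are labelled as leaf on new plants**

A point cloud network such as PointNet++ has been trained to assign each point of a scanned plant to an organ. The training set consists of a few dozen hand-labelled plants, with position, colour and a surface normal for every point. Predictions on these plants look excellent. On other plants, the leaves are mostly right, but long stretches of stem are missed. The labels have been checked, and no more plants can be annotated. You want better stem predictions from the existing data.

Test coordinate jitter far stronger than your scanner's error, up to and beyond a tenth of plant height. Realistic noise may do almost nothing, whereas noise of roughly 4-11% of height can add about 15 points of stem F1. The likely, unproven reason is that slight noise lets the network memorise positions, while heavy noise makes it use colour and normals.

1. Scale each plant to unit height and compute its normals before adding noise.
2. Each time a training cloud is loaded, add independent Gaussian noise of standard deviation σ to every x, y and z. Leave colours, normals, labels and all evaluation clouds unchanged.
3. Disable any default clipping, which would silently cap the noise.
4. Train with σ = 0, 0.02, 0.04, 0.08 and 0.12, using several seeds each. Keep settings that make the organs unrecognisable.
5. Compare mean validation stem F1, since the class average dilutes the effect. Go higher if it is still rising, then choose a value within the plateau. Treat gaps of two or three points as ties.
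6. Check that held-out loss no longer climbs during training, and confirm on untouched plants.

Also test a fresh point subsample every batch and rotation about the vertical axis. Expect less from shifting, tilting or scaling. With leaf instance labels, try turning each leaf up to 135° about the vertical through its base. You can also swap about half the leaves between plants of one cultivar, matching their order along the stem and aligning each to the replaced leaf's base and direction. Judge anything that resamples against resampling alone.

The evidence is narrow, and gains may shrink with combined augmentations, early stopping or more plants. Heavy jitter may do harm if you use coordinates alone or recompute normals afterwards, so retain small values in the search.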